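## A 37°C assay hides the higher maximum of cool-adapted adipocytes

When you measure respiration in cool-adapted adipocytes, it is natural to run every plate at 37°C and read equal FCCP-stimulated maxima as unchanged capacity. That reading misleads. Adipocytes adapted to 31°C reach a higher maximum than controls cultured at 37°C when both are assayed at 31°C, but the difference disappears when both are assayed at 37°C.

Their basal oxygen consumption is about 2.5-fold higher at either assay temperature, so the standard assay still works for basal comparisons. However, a higher baseline under an equal maximum looks like lost reserve. That pattern at 37°C does not by itself show unchanged capacity or an adaptive loss of reserve.

Cool adaptation doubles the ratio of mitochondrial to nuclear DNA, and mitochondria isolated from adapted cells have higher ADP-stimulated respiration on complex I and II substrates. The cause of the masking isn't established. Warming may push adapted cells close to a ceiling, or it may let controls catch up.

The masking occurs in adipocytes derived from mouse mesenchymal stem cells, adapted for 12 days and assayed with 1 µM FCCP in medium containing glucose, pyruvate and glutamine without added fatty acids. Whether it extends to other cells or conditions isn't established, so check before relying on 37°C alone.

## Comparing capacity at 31°C and 37°C

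Assay both culture groups side by side at 31°C as well as 37°C, and compare them within each assay temperature. The extra run reveals the higher maximum that 37°C misses. It also acutely cools the controls, which lowers their respiration and could widen the gap. Subtract the respiration remaining after rotenone and antimycin, because this non-mitochondrial component is higher in adapted cells at 31°C.

Titrate FCCP for each group at each temperature, since a single dose could cap the response. Treat a basal-to-maximal ratio near one as a prompt to look for masking.

For an independent check on capacity, start with mitochondrial DNA, ADP-stimulated respiration of isolated mitochondria, and immunoblots for NDUFB8, SDHB and UQCRC2 of complexes I, II and III. These measures support a gain in capacity when they rise together and agree with the 31°C assay, although they do not test for masking directly.

Then let the comparison set your protocol. If titration restores the gap at 37°C, change the FCCP dose. If both temperatures agree, one is enough for your system. If the gap appears only at 31°C, keep both temperatures and report each maximum with its assay temperature.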